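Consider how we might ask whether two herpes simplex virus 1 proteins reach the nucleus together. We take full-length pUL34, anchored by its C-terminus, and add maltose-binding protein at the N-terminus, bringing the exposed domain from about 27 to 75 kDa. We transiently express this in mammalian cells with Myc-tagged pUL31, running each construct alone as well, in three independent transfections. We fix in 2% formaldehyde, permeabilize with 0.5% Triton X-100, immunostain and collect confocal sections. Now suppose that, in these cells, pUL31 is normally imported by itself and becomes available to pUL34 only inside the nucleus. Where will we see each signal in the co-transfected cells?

Follow a newly made pUL31 molecule first. It is soluble, is picked up by import receptors and enters the nucleus within minutes, without engaging pUL34 on the way. Meanwhile, MBP-pUL34 inserts its tail into the endoplasmic reticulum and diffuses into the continuous outer nuclear membrane. To go further it must pass the pore while still anchored, and its 75 kDa domain exceeds the roughly 60 kDa limit of the peripheral channels. That limit is soft, so a little may leak through over a day and capture some pUL31, but most should stay outside. Fixation before Triton then holds both proteins in place.

You might worry that MBP spoils binding and so mimics separate travel. However, MBP usually folds independently, and under your premise the partners are already in different compartments, so lost binding would barely change the picture. It matters only when arguing backwards from images to mechanism, for which a pull-down from mixed lysates would help.

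Expect Myc-pUL31 in the nucleoplasm and MBP-pUL34 in the cytoplasmic reticulum and around the nucleus, much as when each is expressed alone, with little overlap. A pUL34 ring can be outer membrane, which confocal imaging cannot resolve from inner, but you should not see strong recruitment of pUL31 to that rim.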